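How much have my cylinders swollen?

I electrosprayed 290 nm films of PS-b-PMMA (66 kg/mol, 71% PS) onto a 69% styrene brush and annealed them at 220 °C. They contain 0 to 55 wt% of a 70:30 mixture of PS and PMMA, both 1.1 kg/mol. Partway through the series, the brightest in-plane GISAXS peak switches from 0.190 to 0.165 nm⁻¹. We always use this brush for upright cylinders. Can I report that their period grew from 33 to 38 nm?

Best answer: Your cylinders have probably lain down with little change in spacing. Divide 0.165 by 0.190 and you get 0.87, almost exactly √3/2. A horizontal hexagonal lattice gives a dominant reflection at that fraction of the primary position q*, inflating 2π/q by about 15%.

Your brush recipe applies to neat copolymer. Very short homopolymers probably collect at the substrate and change what is favored there, although that explanation has not been measured directly. Horizontal cylinders put the PS matrix and its homopolymer against a brush that prefers them, which compensates for excluding PMMA. Your highest loading has a total PS fraction of 0.45 × 0.71 + 0.55 × 0.70, or 0.70, so expect well-ordered horizontal cylinders. Blends rich enough in PMMA to form lamellae would mostly stand upright on this same brush.

Follow q* from your lowest loading, including any weak shoulder, instead of picking the brightest peak. Check that the bright reflection sits near 0.866q*, and calculate the period from q* itself. Then image a cross section to confirm the orientation down to the brush.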